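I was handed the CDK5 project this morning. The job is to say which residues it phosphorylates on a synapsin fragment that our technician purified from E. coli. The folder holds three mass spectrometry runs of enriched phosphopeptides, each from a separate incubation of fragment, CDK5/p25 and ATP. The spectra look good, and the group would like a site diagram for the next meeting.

Every one of these tubes contained kinase. I therefore cannot see what the fragment yields by itself, and bacterial preparations can supply a sizeable share of the sites. That reportedly varies by lab, so I must check ours. I will repeat the triplicate alongside three tubes of the same fragment with just ATP, because background shows up only in some runs. All get identical digestion, enrichment and measurement, with controls leading. I will draw only sites whose peak areas, normalised to a spiked standard, reliably climb beyond the controls and the replicate noise.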